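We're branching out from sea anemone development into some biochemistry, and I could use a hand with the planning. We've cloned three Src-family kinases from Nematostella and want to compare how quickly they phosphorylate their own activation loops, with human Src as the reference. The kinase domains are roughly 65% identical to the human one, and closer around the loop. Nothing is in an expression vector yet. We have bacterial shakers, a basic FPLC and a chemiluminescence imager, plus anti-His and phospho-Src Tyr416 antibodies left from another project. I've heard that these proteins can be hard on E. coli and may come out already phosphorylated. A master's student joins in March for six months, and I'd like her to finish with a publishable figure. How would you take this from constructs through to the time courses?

I'd co-express each kinase with the phosphatase YopH, which reduces toxicity and keeps the protein largely unphosphorylated. Try to finish cloning and solubility tests before March, since expression is the main risk.

1. Make His-tagged kinase domains with boundaries matching human Src residues 254 to 536, with YopH on a compatible plasmid. For each, also make kinase-dead and loop tyrosine mutants (K295M and Y416F in chicken numbering).
2. Grow in BL21(DE3) and induce with 0.2 mM IPTG overnight at 18 °C. For insoluble proteins, try GroEL/ES co-expression or a cleavable MBP fusion, then insect cells.
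3. Purify by nickel, anion exchange and gel filtration, and freeze single-use aliquots in 10% glycerol. Check for residual YopH with pNPP, because carryover distorts the rates.
4. Validate the antibody on each kinase, since even with a conserved loop it may bind other phosphotyrosines, which can differ between them. It should give little signal before ATP, a strong one afterwards and little with either mutant. Check with a general phosphotyrosine antibody that the loop mutant still autophosphorylates elsewhere, because an inactive kinase is blank whichever site the antibody binds. If the loop mutant keeps its phospho-Src signal or wild type is poorly detected, try another clone or use Phos-tag gels with anti-His, which report overall autophosphorylation. Either way, have a facility confirm the site by tandem mass spectrometry, and follow the loop peptide over time that way if no antibody passes.
5. Start with 1 µM kinase at 25 °C in 50 mM HEPES pH 7.5, 100 mM NaCl, 10 mM MgCl2, 1 mM TCEP and 0.1 mM vanadate. Add 1 mM ATP and quench aliquots in SDS buffer with EDTA at 0, 0.5, 1, 2, 5, 10, 30 and 60 minutes.
6. Blot about 25 ng per lane, checking linearity with a dilution series. Normalise each kinase to its own fully phosphorylated standard on the same blot, because antibody affinity may differ between them.
7. Compare half-times across three runs, using at least two independent preps. Repeat at 0.3 and 3 µM, since autophosphorylation occurs between molecules, making the curves concentration dependent and often sigmoidal.

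Allow her two months for purification, one for validation, two for time courses and one for writing. Have her start with human Src, so she learns on a protein known to behave.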